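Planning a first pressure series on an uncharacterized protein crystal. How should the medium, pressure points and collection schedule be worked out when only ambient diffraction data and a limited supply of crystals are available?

Use one crystal to scout the pressure limit, then plan the rest around it.

- Start with mother liquor, adding a few percent more precipitant if crystals dissolve. Prefer Tris or HEPES to phosphate, whose pH falls under pressure, but test any substitution at ambient pressure. Rehearse with only medium and ruby.
- Take frames in the closed cell, then every 50 MPa after five to ten minutes' equilibration. Stop when spots smear, and lower the pressure to check recovery.
- Collect low-dose datasets at ambient and three or four pressures below that limit, bracketing any jump in cell dimensions. Read the ruby before and after each.

Overlap one pressure between crystals, vary their orientations for completeness, and reserve a third for repeats. If a transition seems to set the limit, holding a spare overnight at roughly two thirds of that pressure before climbing may help its lattice stay ordered. With only two crystals, prioritize ambient and the highest safe pressure.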